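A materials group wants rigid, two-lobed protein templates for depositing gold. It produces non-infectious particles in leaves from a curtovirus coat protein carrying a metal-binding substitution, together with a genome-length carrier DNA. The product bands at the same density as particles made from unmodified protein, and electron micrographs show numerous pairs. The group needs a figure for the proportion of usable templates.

Count a particle as a fused template only when a straight dividing line runs across its entire width. This rule follows from the ways the protein can assemble.

When two incomplete shells join, each missing one pentamer, they make a 110-subunit geminate with a broad, flat contact. Call their number G. Shells can also close individually, giving I lone particles and D doubles, whose two round shells are probably linked by the long DNA. Doubles need no geminate interface, and their similar protein-to-DNA ratio gives a normal-looking band.

Counting all pairs therefore measures (G + D)/(G + D + I), whereas the required proportion is G/(G + D + I). The excess is D/(G + D + I), which can be large even when G is zero.

Score coded images of modified and unmodified particles, recording doubtful ones separately, and also give G/(G + D). Keep handling identical, since doubles seem to come apart easily. Finding no geminates among n particles puts the 95% upper limit near 3/n. This scoring scheme is unvalidated, so check class averages against a known geminate structure.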